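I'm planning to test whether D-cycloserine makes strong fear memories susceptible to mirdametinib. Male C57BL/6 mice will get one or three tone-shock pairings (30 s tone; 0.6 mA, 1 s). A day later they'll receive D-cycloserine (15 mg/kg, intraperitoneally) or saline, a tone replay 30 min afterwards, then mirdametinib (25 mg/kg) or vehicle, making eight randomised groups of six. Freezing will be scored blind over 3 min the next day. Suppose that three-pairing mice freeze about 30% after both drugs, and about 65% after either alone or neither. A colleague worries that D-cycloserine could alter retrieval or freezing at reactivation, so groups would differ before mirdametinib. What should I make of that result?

Let's imagine we conclude that D-cycloserine opens a strong memory to disruption, and later prove wrong. Where could the error have hidden?

We can start with your colleague's suggestion. D-cycloserine is present during the replay, so it could change freezing then. But the D-cycloserine plus vehicle group gets the same exposure and freezes at 65% the next day, just like untreated mice. Any lasting effect of its own would need to approach 35 percentage points to explain the result, and we see none. A temporary change in retrieval that makes the memory vulnerable to mirdametinib would be part of the effect we are testing. We can also score freezing during the replay to check directly whether the groups differ.

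Could we be seeing enhanced extinction? D-cycloserine can promote it, but one tone is very little extinction training after three pairings, and the drug alone does nothing at test. MEK inhibition would also be expected to impair extinction consolidation, leaving freezing high. That explanation fits poorly.

The step our controls cannot see is whether the replay is necessary, because every mouse gets one. The combination might reduce freezing regardless of reactivation. It would have to halve freezing a day after dosing when neither drug alone has any effect, and lingering sickness or sedation would more likely increase immobility. That is possible but unlikely.

So we should read the result as good evidence that D-cycloserine makes the strong memory susceptible to mirdametinib, most plausibly by promoting destabilisation so that MEK inhibition can disrupt reconsolidation. The drug interaction carries that conclusion, and reduced freezing with mirdametinib alone in one-pairing mice would confirm that training strength creates the resistance. Your colleague's concern does not overturn it. Before calling the effect reactivation-dependent, we should give both drugs without the replay, expecting freezing to stay near 65%.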